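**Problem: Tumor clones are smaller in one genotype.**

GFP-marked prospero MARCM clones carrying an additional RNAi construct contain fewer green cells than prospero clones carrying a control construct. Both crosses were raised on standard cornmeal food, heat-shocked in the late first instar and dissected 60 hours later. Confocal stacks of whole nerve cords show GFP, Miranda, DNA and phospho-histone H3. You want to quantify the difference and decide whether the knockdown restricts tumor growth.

Outline each clone in the GFP channel and count the neuroblasts inside it. The label is a suitable boundary for these samples.

GFP becomes unreliable when prospero clones are induced late and the larvae are then prevented from pupariating for about a week. Many mutant neuroblasts in such animals enter a quiescent-like state and lose GFP while keeping Miranda, so they have to be found without the reporter. Your clones were induced early and collected after only 60 hours of normal development. They have had no prolonged arrest, and the ordinary procedure applies.

1. Code the files so that the scorer does not know the genotype. Confirm that both crosses had the same heat shock, temperature and imaging settings.
2. Choose the same region of the nerve cord in every animal, because lineages differ in how much they grow.
3. Segment the GFP signal in three dimensions, using one thresholding rule throughout. Flag clones that touch each other or run out of the stack, and handle them identically in both groups.
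4. Count the Miranda-positive cells within each outline, using DNA to separate neighbors. Record GFP volume and the number of clones per cord as well.
5. Divide the number of phospho-histone H3-positive clone neuroblasts by the number of all clone neuroblasts to obtain the mitotic index.
6. Summarize the clones within each larva, and compare genotypes with the larva as the independent unit. Report the size difference with a confidence interval.
7. Repeat with a second, nonoverlapping RNAi construct to check that the effect belongs to the intended gene.

If the difference holds, report that the knockdown produces smaller tumors. A lower mitotic index would suggest reduced proliferation, while stains for cell death and neuronal differentiation can test other explanations. The GFP-based counts need no adjustment.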